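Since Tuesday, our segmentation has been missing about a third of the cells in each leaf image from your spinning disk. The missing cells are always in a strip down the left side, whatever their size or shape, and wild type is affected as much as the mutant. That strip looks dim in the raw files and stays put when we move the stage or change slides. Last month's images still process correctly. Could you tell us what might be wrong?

Most likely something in our light path has shifted or is partly blocking it. A dim strip that stays put when the sample moves belongs to the microscope, and the walls there are probably falling below your segmentation threshold.

I'd first suspect a partly seated filter, dichroic, slider or port selector, especially if the strip has a distinct edge. Reseating it or reinitializing the wheel should cure that. A gradual fade points more toward misaligned laser illumination, while a bumped camera or coupler can also clip one side. Please leave those adjustments to us.

The quickest test is to image a uniform fluorescent slide in each channel, then take a transmitted light image through the same camera. A strip in only one channel implicates its filter or laser. One in all fluorescence channels but absent in transmitted light suggests excitation alignment, and one in everything suggests the detection path. Send us a good and a bad raw file, and we'll run this and check what changed on Tuesday.

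Meanwhile, crop to the evenly lit area and tile with 10 to 15 percent overlap. Flat-field correction may rescue existing images if the walls are still visible, so we should capture the reference before adjusting anything. Otherwise, crop both genotypes identically and exclude cells touching the new border.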